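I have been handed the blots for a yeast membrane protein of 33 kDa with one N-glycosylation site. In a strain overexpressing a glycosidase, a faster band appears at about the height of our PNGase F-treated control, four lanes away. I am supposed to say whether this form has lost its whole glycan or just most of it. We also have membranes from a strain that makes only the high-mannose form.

First I need to know whether my gel distinguishes one sugar from none. Endo H leaves one GlcNAc, which adds just 0.2 kDa yet can hold a protein like mine visibly above its PNGase F product. Evidence for that is thin, so I will check by digesting the high-mannose form completely with each enzyme and loading adjacent lanes: Endo H, PNGase F, unknown. If the digests separate reproducibly, an unknown matching the lower band supports complete removal, while a higher position suggests residual sugar. If they merge, this gel cannot decide.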